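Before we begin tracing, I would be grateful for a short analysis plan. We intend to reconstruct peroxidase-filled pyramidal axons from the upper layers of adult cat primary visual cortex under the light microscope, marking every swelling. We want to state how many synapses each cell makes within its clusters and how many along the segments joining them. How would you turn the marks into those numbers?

Tally the two compartments separately at 100×, tiny swellings included. Almost all cluster boutons form synapses, but only about half the swellings on joining segments do. The others hold mitochondria without vesicles, so counting them all inflates output between clusters. Recalculate with joining-segment weights from 0.4 to 1, and settle any conclusion that changes by serial electron microscopy of both compartments, scoring vesicles and postsynaptic densities. In your table, give about one synapse per cluster bouton and the full range for the joining segments.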